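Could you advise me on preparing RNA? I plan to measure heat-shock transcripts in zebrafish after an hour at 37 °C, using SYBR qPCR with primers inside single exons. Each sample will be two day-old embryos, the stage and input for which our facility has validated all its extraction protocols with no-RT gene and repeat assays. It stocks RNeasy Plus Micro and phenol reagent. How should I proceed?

Your assay can't distinguish the target from a contaminant, so everything depends on the cleanup. That causes inflated readings when enough contaminant gets through, as genomic DNA can with RNAqueous Micro. Its DNase falls short for unknown reasons, and a second digest doesn't clear everything.

However, you have two embryos per sample, an input at which the RNeasy Plus Micro gDNA Eliminator column removes nearly all DNA by itself. What remains shows up with a sensitive multicopy repeat assay, but not with an ordinary gene. Your facility has already checked your very conditions.

Use RNeasy Plus Micro as written. Homogenise in its lysis buffer, spin through the Eliminator column, purify the flow-through and make your cDNA, with no added digest.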